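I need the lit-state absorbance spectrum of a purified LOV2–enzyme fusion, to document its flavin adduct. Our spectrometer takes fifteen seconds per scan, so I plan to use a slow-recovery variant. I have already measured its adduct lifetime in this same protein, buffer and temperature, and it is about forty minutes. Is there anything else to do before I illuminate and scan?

You are ready. Extra screening matters when you want to control enzyme activity: in yeast, fast and slow mutations often leave the LOV2–Cre fusion LiCre active in darkness, and published recovery rates need not match enzyme shutoff. Since outcomes vary by lab, that use calls for checking variants against the parent, unlit and under varied pulses.

Your spectrum reports the adduct directly, whatever the enzyme's dark activity, and your own lifetime measurement shows that under 1% will decay during a scan. Illuminate to saturation and record the spectrum.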